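An energy-transfer sensor is meant to turn the closing of a binding protein into a colour change. Putting two fluorescent proteins in its most mobile loops seems ideal, yet fusing them to its barely moving ends can give more working sensors. The insertions probably hamper folding or closure.

The wider point is that a fluorescent protein is a substantial object, able to interfere with the event it reports.

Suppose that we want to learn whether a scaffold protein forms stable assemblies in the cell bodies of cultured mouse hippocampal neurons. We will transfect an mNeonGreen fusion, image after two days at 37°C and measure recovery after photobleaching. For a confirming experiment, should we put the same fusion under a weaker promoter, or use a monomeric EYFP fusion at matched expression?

The scaffold, like the binding protein, is observed only with its reporter attached. In the sensor, the reporter probably obstructs a native movement. Here it might add contacts, producing slowly recovering spots that would be mistaken for stable scaffold assemblies. Repositioning helps the sensor, but may not cure a reporter that sticks to itself.

mNeonGreen appears to be such a reporter in C. elegans neurons. Although monomeric in vitro, it forms cell-body foci without any partner, probably aggregates. When it is overexpressed, these recover only about a third of their bleached signal, and weaker foci remain at single copy. Monomeric EYFP stays diffuse. Whether mouse neurons behave likewise needs checking.

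Choose the EYFP fusion, confirming A206K and keeping both fusions near native levels. Include each tag alone with the same promoter, expression and culture age. Attribute assemblies to the scaffold only if both fusions show them, the free tags do not, and antibody staining agrees.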